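A plant biologist would naturally assume that removing hydrogen peroxide leaves its precursor, superoxide, alone. Yet repeated iodide treatment of Arabidopsis buds raises the petals' superoxide signal, by an unknown mechanism. Altered cell shapes could reflect either oxidant.

I also read that aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can increase its release, probably by inhibiting related enzymes that consume it. The common thread is one of interpretation: a treatment aimed at one process disturbs another nearby.

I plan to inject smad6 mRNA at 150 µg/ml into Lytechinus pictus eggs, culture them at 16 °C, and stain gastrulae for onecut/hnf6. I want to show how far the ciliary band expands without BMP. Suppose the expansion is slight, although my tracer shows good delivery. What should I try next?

My instinct is to add more, but pushing an inhibitor until the phenotype looks impressive can recruit a neighbouring pathway. My equivalent of superoxide or the sulfide consumers is Nodal, which keeps ventral ectoderm from becoming band. Its loss would look deceptively like better BMP inhibition.

In Paracentrotus lividus, Smad6 selectively expands the band dorsally below about 180 µg/ml. Beyond about 220, Nodal targets fail too, probably through related Smads, and onecut/hnf6 fills the ectoderm. My species may have different limits, so I'll step through 150, 180, 220 and 300 µg/ml, staining for msx and newly expressed chordin. I'll accept only a dose that removes msx with chordin intact. If none does, I'll knock down BMP2/4 directly.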